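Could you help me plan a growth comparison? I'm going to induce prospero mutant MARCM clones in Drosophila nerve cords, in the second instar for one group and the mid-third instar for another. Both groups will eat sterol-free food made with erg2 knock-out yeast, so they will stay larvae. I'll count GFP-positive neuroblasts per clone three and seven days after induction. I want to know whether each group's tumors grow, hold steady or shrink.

Put your effort into the late group, where holding steady can look like shrinking. Your early clones should form large green tumors. Late clones stop growing, and by day seven many of their neuroblasts have lost GFP while keeping Miranda, so GFP gives only a minimum count.

Raise uninduced siblings on the same food. At both times, stain all cords for GFP and Miranda, and search the whole Miranda channel for clusters. The siblings show where normal neuroblasts sit, which matters because these carry Miranda too.

If GFP and Miranda counts agree, keep using GFP. If clusters found only in induced larvae accumulate GFP-negative cells, count by Miranda. Start by trying sparse induction, taking each contiguous group of extra Miranda-positive cells as one clone and omitting neuroblasts at normal positions. Should the siblings also have clusters, establish membership with an independent marker.

For each group and day, report cluster size and the fraction of cluster neuroblasts that are green. Say that late tumors shrink only if their Miranda-positive cells also become fewer.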